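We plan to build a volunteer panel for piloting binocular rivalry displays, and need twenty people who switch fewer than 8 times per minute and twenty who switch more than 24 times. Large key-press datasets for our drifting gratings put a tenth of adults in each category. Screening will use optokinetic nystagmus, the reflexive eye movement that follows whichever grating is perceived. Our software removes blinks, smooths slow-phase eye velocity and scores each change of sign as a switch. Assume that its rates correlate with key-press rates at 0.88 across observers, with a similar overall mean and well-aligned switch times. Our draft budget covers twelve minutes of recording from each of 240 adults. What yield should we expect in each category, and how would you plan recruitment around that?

A tenth of 240 is 24 per category, give or take about five, so even a perfect screen would fill both groups only about seven times in ten. But that assumes your eye-movement rates have the same spread as key-press rates. A similar mean and a correlation of 0.88 cannot establish this, because pulling everyone halfway toward the mean would change neither.

Could your software do something like that? Smoothing erases brief percepts, which fast switchers have most often. Meanwhile, weak tracking and blink remnants can produce false sign changes, and slow switchers have few missed events to offset them. Fast people would lose switches and slow people would gain them, leaving the mean intact and the detected real switches well timed.

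Random error pushes the other way, widening the distribution. However, twelve minutes gives about 96 switches even at your lower cutoff, so counting noise is small beside the differences between people. Individual differences in tracking quality could add spread, but those extra recruits would often be misclassified. Longer recordings would fix neither problem.

I therefore think compression is likely, though its size is unknown. Using a rough normal approximation, a 20 percent narrower spread moves your cutoffs from 1.28 to 1.6 standard deviations, leaving about 13 people per category. A 30 percent narrowing leaves eight. Skew could make the losses unequal.

Ranks survive compression, so they offer a way out. At your correlation, the outer tenth on eye movements contains about two thirds of the corresponding key-press category, while the outer fifth contains nearly nine tenths.

For the draft plan, I would expect roughly 10 to 15 per category, with little confidence in the exact number. Budget instead for about 320 people, shortlist the slowest and fastest fifths by eye-movement rank, and apply your cutoffs of 8 and 24 to a key-press run from those candidates. That should offer around 28 qualifying people per group before refusals, and you can stop as soon as both groups have twenty.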